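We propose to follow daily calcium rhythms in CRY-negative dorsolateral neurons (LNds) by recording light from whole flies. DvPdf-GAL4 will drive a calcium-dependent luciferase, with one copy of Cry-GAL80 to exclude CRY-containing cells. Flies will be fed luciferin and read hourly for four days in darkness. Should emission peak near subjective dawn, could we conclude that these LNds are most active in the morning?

Review: The measurement pools every emitting cell, while assuming that one construct acts throughout its intended population. Coverage is often patchier than that, and a pooled signal cannot reveal who was missed. Cultured cells given several premixed plasmids offer a warning: for unknown reasons, many express some without the others, so supplying a gene doesn't establish that it acts.

Here, neurons that evade repression would go on glowing, and their rhythm would be credited to the LNds.

That is to be expected with this genotype. One Cry-GAL80 copy shuts off the driver in the fifth s-LNv and the CRY-positive LNd, but the four PDF-positive small ventrolateral neurons (s-LNvs) keep expressing, although they contain CRY. Insufficient GAL80 is the probable explanation. A dawn peak could therefore come entirely from them. Please add Pdf-GAL80 and image a GFP version beside siblings without GAL80, staining for PDF and CRY. Attribute the rhythm to CRY-negative LNds only if they remain labelled while PDF cell bodies and dorsal projections go dark.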